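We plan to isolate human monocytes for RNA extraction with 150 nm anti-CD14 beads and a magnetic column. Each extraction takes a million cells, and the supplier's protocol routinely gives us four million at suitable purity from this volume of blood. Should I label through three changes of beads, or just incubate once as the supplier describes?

Any one-off addition of a mixed reagent raises the possibility that its most active portion will run out before the target is filled. That may be why a single nanobead incubation can leave cells at about half of their capacity despite abundant free beads. Repeating with fresh beads matters when you need the maximum load, or want to measure it.

You need only enough beads on a cell for the column to retain it, and the standard protocol already gives you four times the cells required. Unused room on their surfaces costs you nothing. Incubate once at the supplier's dose, wash, run the column and go on to your extraction.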